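Backgrounds can move when an experiment starts, and their movement is then recorded as the response. For example, crosslinking in gels of silk and tissue matrix is followed by rising fluorescence. Adding peroxidase and peroxide also dims the matrix's own glow, possibly by oxidation, so crosslinking reads low. Neither a starting baseline nor a peroxide-free well captures this. Matrix alone must receive both reagents.

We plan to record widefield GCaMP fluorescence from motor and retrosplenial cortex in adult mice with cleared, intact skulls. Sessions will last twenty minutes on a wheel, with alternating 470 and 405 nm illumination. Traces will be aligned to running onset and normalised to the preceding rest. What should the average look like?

Running, like the reagents, may disturb more than its intended target, and a resting baseline cannot show that. The changing background here is absorption by blood. The gels cannot tell us its direction, but it is known that through cleared skull, running can cause fast brightening and slow dimming without any calcium indicator. Vessel constriction may explain the first phase.

Expect, therefore, a peak and a sag that may overstate both activation and later suppression. Some of the peak may well be neural, but 405 nm correction does not guarantee that the remainder is gone.

1. Prepare GFP-only mice with matching expression, surgery and optics, and let them run.
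2. Apply the same correction to both groups, comparing regions at similar speeds.
3. Check that corrected GFP traces are flat, early and late. Attribute to calcium only responses clearly beyond any residual.
4. Where possible, use glass windows in both groups. These largely remove the fast artifact, while the slow decline persists.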